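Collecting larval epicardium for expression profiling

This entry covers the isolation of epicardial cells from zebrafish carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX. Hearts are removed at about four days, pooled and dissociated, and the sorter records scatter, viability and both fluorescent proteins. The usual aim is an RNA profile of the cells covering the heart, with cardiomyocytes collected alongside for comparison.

1. Do not require epicardial cells to be mCherry-negative by default. Some ventricular epicardial cells are faintly red, so that rule depletes them and probably enriches for outflow tract epicardium.
2. Run nonfluorescent and single-color hearts, then display mCherry for every live, EGFP-positive singlet. These controls distinguish weak signal from background and spillover.
3. Before discarding anything, image intact hearts of the same age by confocal microscopy, at settings that detect dim mCherry. Count green-only and double-positive cells by region in individual optical sections, because projections blend epicardium with underlying muscle.
4. If the double-positive cells are epicardial, include them or give them their own tube. This decision preserves the ventricular contribution. Take cardiomyocytes from the mCherry-positive, EGFP-negative gate.
5. Compare the double-positive fractions from sorting and imaging, since true doublets still occur. Confirm that postnb, wt1a and aldh1a2 are enriched and sarcomeric transcripts depleted relative to cardiomyocytes. These markers establish identity but cannot reveal regional balance.

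The evidence covers only this reporter pair at 96 hours, and the size of the bias is unknown. Repeat the imaging for other lines or ages.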